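Is the population you measure still the one you made?

Consider yeast given a CRISPR plasmid with two identical promoters. Cutting and repair slow the cells down. Those whose plasmids recombine probably lose the editing machinery but retain the marker, so the largest colonies tend to be editing failures.

Or consider T cells carrying an HIV reporter. Over a week of division, cells expressing viral genes are probably outcompeted by those with silent copies. Counting late can conceal the effect of an integration inhibitor that also causes silencing.

Both measurements follow a competition that favours freedom from a burden.

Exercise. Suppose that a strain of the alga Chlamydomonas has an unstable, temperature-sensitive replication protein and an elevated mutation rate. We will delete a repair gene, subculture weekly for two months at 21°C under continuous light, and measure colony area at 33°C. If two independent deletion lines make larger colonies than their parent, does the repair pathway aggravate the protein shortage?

Solution. That does not yet follow, because a costly trait passes through many generations without being rechecked, allowing escapees to accumulate. Subculturing corresponds to the T cells' week of division, and algae that regained the protein would correspond to the large yeast colonies. Either line could improve in this way, with the deletion receiving false credit. Yeast ligase mutants can regain their protein, probably through suppressors, but in algae this remains a possibility to check.

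Unlike the plasmid, this defect has no obvious route of escape to look for, so measure the protein itself before interpreting the rescue. Hold both scored lines, the parent and the wild type at restrictive temperature until the parent's protein is depleted, and immunoblot with a loading control. If it is restored, report that and withhold the pathway claim. If it remains low, require that rescue follow the deletion in a backcross, reverse on complementation, and recur with another deletion in the pathway.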